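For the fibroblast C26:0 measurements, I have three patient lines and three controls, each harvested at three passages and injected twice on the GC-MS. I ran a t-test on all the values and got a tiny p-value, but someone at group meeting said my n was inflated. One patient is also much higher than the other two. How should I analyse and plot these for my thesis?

Your colleague is right: n is three per group, because the independent unit is the donor. Passages and injections are repeat measurements, so counting all 18 makes the p-value far too small.

1. Use one measure throughout, such as C26:0/C22:0 or C26:0 per mg protein, and average the duplicate injections.
2. Log-transform those values, since spread usually grows with level, then average the three passages to get one value per line.
3. Run Welch's t-test on the three versus three values. Back-transform the difference and its 95% confidence interval to report a fold change, with the exact p-value. Avoid Mann-Whitney, which cannot give a two-sided p below 0.1 here.
4. Plot the six lines separately on a log axis, with small dots for passages and a large symbol for each geometric mean. State the numbers of donors, passages and injections in the legend.

A mixed model with line as a random effect is useful if passages are missing, but adds little with balanced data.

Keep the high patient unless you find a technical fault. If all three passages are high, it is probably a real difference between lines. If only one is, check its internal standard and peak integration. Should significance disappear, report the effect size and whether every patient exceeds every control. More donors would strengthen the result far more than extra passages.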